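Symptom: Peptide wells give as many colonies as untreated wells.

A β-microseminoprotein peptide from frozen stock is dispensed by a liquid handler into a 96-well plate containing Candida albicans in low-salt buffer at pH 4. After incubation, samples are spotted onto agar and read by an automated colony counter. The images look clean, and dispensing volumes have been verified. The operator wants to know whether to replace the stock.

Such counts can come from degraded peptide or from intact peptide that is inhibited. Calcium binds these peptides and blocks killing, and traces picked up during handling or storage are the probable reason that frozen stocks lose activity reversibly. An acidic buffer made without calcium does not remove what is already bound, so untreated wells cannot help you distinguish the two causes.

Before replacing the stock, see whether EDTA revives it.

1. Assign replicate wells to buffer, EDTA, peptide, and peptide plus EDTA. Premix the last pair in the source plate at equal molarity, for example to give 25 µM each in the assay.
2. Include fresh, active peptide of the same sequence with EDTA. This confirms that the dose works in your plate format and sets the pass mark.
3. Dispense about 10,000 cells per well in low-salt buffer, keeping all volumes equal and all wells at pH 4.
4. Incubate for four hours at 37°C, then spot at a countable dilution. Validate any shorter program first.
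5. Have the software report killing as 100 × (1 − treated count / control count). Assign buffer wells as the control for plain peptide and EDTA-only wells as the control for the mixture. A single control for the whole plate would credit any chelator toxicity to the peptide.
6. If killing returns, supplement separate mixture wells with 0.5 mM calcium chloride or 0.5 mM magnesium chloride. Only calcium should cancel the rescue.
7. If killing stays low, repeat with a twofold molar excess of EDTA and its own control wells.

Keep a rescued stock and mark it as requiring EDTA. Discard it only after repeated failures in which the reference kills and EDTA alone is harmless. How fully stored peptide recovers is unknown, and degraded material will not recover. For applications that exclude chelators, judge the stock by the plain peptide wells.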